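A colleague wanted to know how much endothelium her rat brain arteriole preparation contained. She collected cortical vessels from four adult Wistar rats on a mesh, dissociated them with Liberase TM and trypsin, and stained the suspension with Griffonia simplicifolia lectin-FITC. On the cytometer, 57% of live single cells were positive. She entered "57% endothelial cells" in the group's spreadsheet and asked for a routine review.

Counting lectin-positive cells as endothelium follows mouse brain practice, but in rat arterioles digested this way, the lectin labels vascular smooth muscle and leaves CD31-positive endothelium unstained. Her entry probably counts the wrong cells and could overstate endothelium about twofold. It should read "57% lectin-positive cells, presumptive vascular smooth muscle." Results are mixed across laboratories, so she should co-stain an aliquot with anti-CD31-PE. Two separate single-positive populations support the new label, whereas substantial double staining means the lectin alone cannot identify smooth muscle. Her endothelial count should come from CD31.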